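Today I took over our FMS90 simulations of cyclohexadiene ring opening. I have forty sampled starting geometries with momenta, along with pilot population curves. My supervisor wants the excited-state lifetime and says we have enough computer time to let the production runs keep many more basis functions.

I could push omax to 0.9 to admit more functions, but that number does two jobs. A child's absolute overlap with its parent must exceed it at spawning, and its overlap with existing functions must fall below it after back-propagation. Thus 0.9 can lose good children at the first check, and 0.1 at the second, either way lengthening the lifetime. I will run production at 0.5 and spend the spare time repeating identical starting conditions at 0.4 and 0.6. That range is empirical, so I want to see the lifetime hold steady across it.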